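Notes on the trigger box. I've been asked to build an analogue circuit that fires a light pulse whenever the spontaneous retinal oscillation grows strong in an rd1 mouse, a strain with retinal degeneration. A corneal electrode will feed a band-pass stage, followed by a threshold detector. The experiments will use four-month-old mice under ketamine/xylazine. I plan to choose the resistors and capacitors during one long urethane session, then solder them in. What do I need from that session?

I need a different session. In adult rd1 mice, the corneal oscillation sits near 7-8 Hz and is about 1 Hz wide under urethane, but lies at roughly 10-15 Hz and is 5 Hz wide under ketamine/xylazine. My soldered circuit would listen below the rhythm and miss most of it.

So I'll tune on a few four-month-old mice given intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). Age matters because the centre under these drugs climbs from around 10 Hz in youth to around 14 Hz at six months. Each session gives me about an hour, so I should save the raw signal and adjust the circuit on playback.

I'll record in darkness, average the spectra of five-second epochs, and fit log power as a background plus Gaussian peaks. My first try will be a band centred on the median peak and wide enough for all the animals. That design is unproven, so playback must show that strong stretches of oscillation actually fire it. I'm ordering adjustable components and booking ketamine/xylazine sessions.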